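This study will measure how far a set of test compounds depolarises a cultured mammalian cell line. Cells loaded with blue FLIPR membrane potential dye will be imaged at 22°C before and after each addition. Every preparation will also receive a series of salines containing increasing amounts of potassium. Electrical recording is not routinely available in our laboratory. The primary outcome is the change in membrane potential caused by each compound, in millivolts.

Fluorescence will be converted by a Nernst calibration, subject to a check on the dye's apparent charge, z. This can come within about 10% of voltage clamp, but only if K⁺ dominates the potential, which cannot be assumed even in HEK cells.

We will not use the Goldman-Hodgkin-Katz equation with literature permeabilities. Overstated Na⁺ and Cl⁻ terms compress the voltage axis and can halve every reported response while leaving the fit smooth.

**Acquisition.** Background-subtracted baseline fluorescence, F0, will be recorded at a reference K⁺ concentration, Kr, of 5 mM. K⁺ will then replace Na⁺ to give 15, 30, 60 and 120 mM, with dye and quencher held constant. Each plateau, F, will be read after about 30 seconds.

**Fitting.** For each preparation, ln(F/F0) will be regressed on ln(K/Kr). Because cells depart from Nernst behaviour near resting K⁺, we will include only concentrations above 10 mM, allow an intercept and inspect linearity. The slope estimates −z.

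**Acceptance.** Before any conversion, z will be compared with −0.7.

- A magnitude around 0.6–0.7 will be accepted.
- A magnitude of 1 or more suggests underestimated voltage changes and will prompt a review of the voltage axis.
- A magnitude well below 0.6 may mean that the cells depolarise less than Nernst predicts, inflating estimates twofold or more. That calibration will be withheld until verified electrically, preferably by perforated-patch voltage clamp with simultaneous imaging.

**Conversion.** Responses will be calculated as ΔV = (25.4 mV/|z|) × ln(F/F0), where F/F0 = 1 + ΔF/F0. At other temperatures, the constant will be scaled with absolute temperature.

**Limitations.** The benchmark rests on limited single-cell evidence at room temperature, and only an electrical check can establish its accuracy in our system. We will report changes alone, with no claims about absolute potentials or individual action potentials.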